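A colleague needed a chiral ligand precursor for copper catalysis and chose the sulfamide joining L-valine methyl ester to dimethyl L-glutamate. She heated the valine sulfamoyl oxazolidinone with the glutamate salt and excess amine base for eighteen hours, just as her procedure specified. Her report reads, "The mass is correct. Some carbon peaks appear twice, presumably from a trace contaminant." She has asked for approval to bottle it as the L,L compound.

Approval should wait, because nothing here shows that the second component is a trace. Twinned peaks after hours in hot base suggest a diastereomer, which weighs the same and could be up to about half the bottle. Following the procedure faithfully does not exclude this.

She should quantify it by HPLC or resolved NH integrals, confirming separation by adding material made from D-valine ester. If it is substantial, I recommend changing routes.

She should heat the valine ester hydrochloride without base in acetonitrile (2 M) with sulfuryl chloride (3.3 equivalents) at 60 °C to reflux for 24 hours, trapping the fumes. Evaporation, an hour's stirring in ether, filtration and concentration give the sulfamoyl chloride. This goes into dichloromethane (0.14 M) with the glutamate salt (1.1 equivalents). Triethylamine goes in last, on ice (1.3 equivalents, rising to about 2.1 if needed). Thirty minutes at room temperature, acid and brine washes, and chromatography finish the job.

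Deprotonation by hot base is only the suspected cause, so she must also measure the new ratio before and after purification.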